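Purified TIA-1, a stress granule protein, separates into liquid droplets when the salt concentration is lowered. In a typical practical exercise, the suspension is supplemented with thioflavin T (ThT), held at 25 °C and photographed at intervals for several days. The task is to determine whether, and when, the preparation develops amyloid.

Measure the fluorescence of the entire suspension from the start. Individual droplets take up ThT immediately and may show no further change in glow or outline as fibrils develop, so watching them can miss the event entirely. Where the blank-corrected signal rises clearly and levels off, report the time it crosses (F0 + Fplateau)/2, with F0 measured on fresh droplets. Verify by electron microscopy that unbranched fibrils have appeared. Droplet brightening is unnecessary for this verdict. How often it is absent across proteins is unknown, so test any image-based timing against the bulk curve.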